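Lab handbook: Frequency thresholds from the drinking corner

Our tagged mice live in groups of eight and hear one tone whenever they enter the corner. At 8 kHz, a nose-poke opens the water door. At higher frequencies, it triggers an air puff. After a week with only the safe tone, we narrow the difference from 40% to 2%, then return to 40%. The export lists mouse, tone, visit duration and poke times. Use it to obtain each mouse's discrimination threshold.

1. Plot first-week visit durations, separating visits with and without pokes. A spike of brief, pokeless visits probably reflects mice not trying to drink. Scored as withholding, these inflate false alarms, shrink d′ and raise thresholds.
2. Fix a cutoff enclosing that spike, below which pokes are rare. Do this before scoring, so results cannot influence you. Without a distinct spike, skip exclusion.
3. Drop all shorter visits, regardless of tone or response, because selective removal biases the rates. Keep longer pokeless visits, which may be decisions.
4. For each mouse and difference, calculate (pokeless visits + 0.5)/(visits + 1) for punished visits (H) and same-day safe visits (F). The added constants prevent infinite scores.
5. Find where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.
6. Report thresholds with and without exclusion, plus each tone's excluded fraction, because quick exits can be real avoidance. Distrust the filter if hits collapse.
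7. Try adjacent cutoffs to test stability, and check recovery at 40% to confirm that mice still followed the task.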